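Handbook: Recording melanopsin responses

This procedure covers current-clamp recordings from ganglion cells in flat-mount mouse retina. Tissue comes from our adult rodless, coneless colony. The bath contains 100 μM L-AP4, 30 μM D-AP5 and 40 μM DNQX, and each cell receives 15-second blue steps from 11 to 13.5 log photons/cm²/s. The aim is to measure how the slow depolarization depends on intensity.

1. Confirm the genotype. With working cones, this cocktail can spare OFF signaling, leaving hyperpolarization during light and offset bursts that call for the GluK1 antagonist ACET (1 μM). That leakage varies between labs and may escape population spike recordings, so check voltage before and after ACET when using sighted mice.
2. Keep the usual bath here, because these retinas have no rods or cones to drive OFF bipolar cells.
3. Let voltage recover between steps, because melanopsin responses decay slowly.
4. Plot depolarization against intensity and interpret it as melanopsin-driven.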